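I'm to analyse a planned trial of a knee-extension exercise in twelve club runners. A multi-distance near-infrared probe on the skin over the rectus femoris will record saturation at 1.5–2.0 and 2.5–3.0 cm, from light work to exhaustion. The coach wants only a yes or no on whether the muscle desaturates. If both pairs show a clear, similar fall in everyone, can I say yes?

My two readings cross the same tissue, and tests with one blind spot can be wrong together. Thermal, diffraction and infrared tests can all look satisfactory for a milled drug powder that has lost much of its drug.

My blind spot would be fat. Even in lean runners it probably dampens both falls alike. To compare their sizes between people, I'd need to relate falls to fat thickness and compare total hemoglobin between pairs.

But to spoil a yes, fat would have to create a fall. Its saturation changes less than working muscle's, so mixing it in makes a real fall look smaller. A clear drop that survives dilution is still a drop, and nobody is asking how large.

I'll run the usual analysis and, if the falls appear, tell the coach yes.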